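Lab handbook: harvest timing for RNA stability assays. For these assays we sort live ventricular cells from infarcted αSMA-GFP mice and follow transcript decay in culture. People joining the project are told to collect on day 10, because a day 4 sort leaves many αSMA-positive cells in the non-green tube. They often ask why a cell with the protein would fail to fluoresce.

The cause is unsettled. GFP may lag behind αSMA, or the missed cells may be vascular mural cells, which would fit early staining being confined to vessels.

1. Avoid day 4, because although most green cells contain αSMA, about four in five αSMA-positive cells lack GFP.
2. Stain any GFP-negative fraction before calling it αSMA-negative, because a pure green fraction says nothing about the remainder.
3. Sort live GFP-positive cells for the decay assay on day 10, because reporter and protein then agree closely in both directions, whichever explanation is right.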